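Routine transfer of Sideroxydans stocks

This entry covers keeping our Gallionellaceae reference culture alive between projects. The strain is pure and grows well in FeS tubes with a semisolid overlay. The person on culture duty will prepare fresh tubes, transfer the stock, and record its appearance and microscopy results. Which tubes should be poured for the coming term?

Semisolid overlays cause trouble when enriching from a mixed spring mat, where they leave Gallionellaceae at under a tenth of bacterial 16S copies. That job calls for liquid medium over an FeS-free shelf. This stock has no competitors to remove and already thrives, so the usual tubes are right.

1. Pour the normal FeS plug and semisolid overlay with the strain's established medium. The gel preserves the opposing oxygen and Fe(II) gradients in which it grows.
2. Draw inoculum aseptically from an active band, where cells are concentrated, and release it along a vertical line in two fresh tubes. The second tube is a spare.
3. Leave another tube uninoculated, because iron also oxidizes without cells.
4. Incubate at the accustomed temperature. Compare the bands with the blank and confirm cells under the microscope, since orange color alone does not demonstrate growth.
5. Run the routine purity check, and hold the parent culture until its successors pass.

Pour semisolid tubes for the term and keep the existing transfer schedule.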